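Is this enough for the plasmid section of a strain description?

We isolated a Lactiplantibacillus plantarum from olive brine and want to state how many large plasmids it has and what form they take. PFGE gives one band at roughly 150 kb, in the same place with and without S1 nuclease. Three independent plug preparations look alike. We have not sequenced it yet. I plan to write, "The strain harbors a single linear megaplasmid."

For now, you can write, "The strain has at least one plasmid of approximately 150 kb, possibly linear; a co-migrating plasmid cannot be excluded."

Your pattern could come from one linear plasmid or from a circle that bands without treatment. It could also come from two plasmids, with a circle staying in the untreated well and running on top of the other after S1. Repeating the gel reproduces the ambiguity. Here is how to resolve it.

1. Look at lanes with matched loading. Extra brightness or width after S1 suggests a second plasmid, but cannot decide the matter, because signal also depends on copy number and the DNA in each slice.

2. Get the genome sequenced. However high the coverage, examine all contigs that cannot be attached to the chromosome or a known plasmid, starting with those encoding replication proteins.

3. For suspected circles, amplify across the join with outward-facing primers and sequence the product.

4. Do a Southern blot of both lanes, and keep the wells on the gel. This is the step that exposes a masked circle. Use one unique probe per replicon, tested for cross-hybridization. A retained circle lights up the well before S1 and the band afterward. A linear plasmid lights up the band in both lanes, as can a migrating circle. A blank result with another plasmid's replication gene does not exclude a divergent replicon.

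5. Use the assembly to pick an enzyme that cuts each candidate once, well away from any proposed ends. Circles yield one full-length fragment, and linear plasmids yield two smaller ones, although a probe may detect only one. Laboratories disagree on whether untreated circles stay in the well, so do this even if the blot looks clear. As a further check, a retained circle should stay in the well after a digest that spares it but cuts the chromosome.

6. Assign every replicon a place on the gel. A contig well below 150 kb may still belong to your band, because linear plasmids can assemble short.

Give an exact number once the assembly has passed these checks.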